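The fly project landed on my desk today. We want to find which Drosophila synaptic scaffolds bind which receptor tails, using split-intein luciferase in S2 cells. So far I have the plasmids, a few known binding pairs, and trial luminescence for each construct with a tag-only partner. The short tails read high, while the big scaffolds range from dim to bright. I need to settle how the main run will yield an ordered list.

Pairs that do not bind still give light, and that light may climb far more slowly than the product of their tag-only readings, B × P. If I simply divide by the product, dim scaffolds could top my list just for being dim. Leaving the signal raw would favor the bright ones.

So I need to learn the actual slope. I'll put around 80 unlikely pairs in the main run, alongside the candidates, known binders and fresh tag-only wells. They must stretch across the same B × P range, and I'll bring in nonsynaptic partners to make them believable negatives.

Only those pairs go into the regression, log S = α + β·log(B × P), where S is pair luminescence. Each candidate's score is its observed log S minus the line's prediction. I'll sort downward and shortlist anything beyond the negatives' 95th percentile.

I don't know how well this carries over to fly cells. I'll check that withheld negatives stay near zero throughout the range, and see whether known binders separate better than they do after division.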